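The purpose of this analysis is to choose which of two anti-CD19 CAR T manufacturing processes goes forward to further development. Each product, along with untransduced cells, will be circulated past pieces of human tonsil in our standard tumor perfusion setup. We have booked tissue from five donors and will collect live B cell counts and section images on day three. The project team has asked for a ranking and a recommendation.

Tonsil is packed with loosely held lymphocytes, and the collagen sponges of a standard setup let them wash out and survive poorly. Any ranking would then partly reflect the mount.

We will therefore set four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C, omit the sponges and perfuse. At 24 hours, the medium will receive CFSE-labeled T cells equal in number to total tissue cells multiplied by the measured B cell fraction. The gel stays in place, since enough CAR T cells get in to deplete B cells by harvest 48 hours later.

Before ranking, we will check viability against fresh tissue and calculate retention as tissue cells divided by tissue plus medium cells. Products will be ranked within each donor by live B cells relative to the untransduced control. Infiltration will be reported separately from sections, because more entry need not mean more killing.

The method has limited validation and is not known to predict clinical benefit. If donors disagree, we will report no clear winner.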